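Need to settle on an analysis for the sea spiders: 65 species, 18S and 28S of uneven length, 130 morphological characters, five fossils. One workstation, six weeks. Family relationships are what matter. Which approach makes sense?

I'd align the sequences first and run a combined, undated Bayesian analysis in MrBayes, with IQ-TREE as a cross-check. That fits comfortably on one workstation, accommodates the fossils, and handles uneven rates better than parsimony, which matters because long branches have troubled sea spider ribosomal trees.

Align each gene with MAFFT E-INS-i, inspect it, and mask the ambiguous loops. Code unsequenced ends and the fossils' DNA as missing. Use three partitions with separate rates: GTR plus gamma for each gene, and Mk plus gamma with variable coding for morphology. Where chelifores, palps or ovigers are absent, score their details as inapplicable so that one loss isn't counted repeatedly.

Run IQ-TREE first with 1,000 ultrafast bootstraps, including each gene alone to catch contaminants and misidentified downloads. Then start two MrBayes runs of four chains for 20 million generations, sampling every 2,000 and discarding the first quarter. Expect hours to a few days, and extend until the average standard deviation of split frequencies is around 0.01 or lower and effective sample sizes exceed 200.

Allow one week for the matrix, two for the main runs, and two for repeats without the fossils, with the loops restored, and without the longest branches or most distant outgroups. That leaves a week spare. If a wandering fossil collapses the consensus, prune it from the sampled trees and summarize again, which keeps its characters in the analysis.

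TNT, under equal and implied weights, is a quick parsimony comparison and a useful fallback if MrBayes won't converge. POY is worth the time only if the variable regions are central to your question, and tip dating only if you need ages. If you do use POY, fix the positions that align by secondary structure and optimize only the ambiguous regions, or the alignment can shift to fit the morphology and hide conflict. Some deep nodes may stay unresolved whatever you use, and those will probably need more genes.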